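Why would a real difference fail to show? I've been reading about fungal libraries sorted for enzyme secretion. Improved clones can match the parent as germlings and emerge only after days of induction, probably because their altered processing matters only at high output.

Then there's SEC23A, which helps export proteins from the endoplasmic reticulum. Depleting it barely affects cells with little cargo but slows heavily loaded ones, probably because its relative copes with small loads. In each case, light work disguises what limits heavy work.

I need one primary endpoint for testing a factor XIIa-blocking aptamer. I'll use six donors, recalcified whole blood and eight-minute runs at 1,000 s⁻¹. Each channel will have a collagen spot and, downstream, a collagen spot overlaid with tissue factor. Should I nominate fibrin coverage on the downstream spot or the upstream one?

One option measures a process that is barely running, where losing a contributor costs little. Upstream collagen corresponds to the germlings and lightly loaded cells. With so little fibrin there, I'd probably underrate the aptamer.

The match isn't exact, because tissue factor also opens another route to thrombin, which could hide my target. Analogy can't settle that. The particular finding is that in these short, fast perfusions, factor XIIa blockade can remove more fibrin with immobilised tissue factor than without. Other labs' findings are mixed, so I need a pilot.

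I'll nominate the downstream spot, starting at 500 pM tissue factor and titrating for vehicle fibrin between four and eight minutes. Corn trypsin inhibitor, 40 µg/mL at collection, should reduce it, and otherwise I'll adjust the coating. My endpoint will be vehicle minus aptamer coverage within each donor.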